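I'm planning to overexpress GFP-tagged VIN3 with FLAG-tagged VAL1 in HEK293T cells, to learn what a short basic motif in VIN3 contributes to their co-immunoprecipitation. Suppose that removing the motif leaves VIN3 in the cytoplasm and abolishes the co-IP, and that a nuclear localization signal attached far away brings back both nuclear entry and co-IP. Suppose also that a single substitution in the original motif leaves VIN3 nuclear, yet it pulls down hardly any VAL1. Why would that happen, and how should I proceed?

These two Arabidopsis proteins do behave that way when tagged and overexpressed in HEK293T cells. An added nuclear localization signal (NLS) hides how much the native motif matters, so the rescue cannot show that it serves only import.

There are two candidate reasons, neither yet tested. The added NLS might supply a contact that the similar native motif normally makes. Or importins might link the pair, with the point mutant gripping importin well enough for import but too loosely for co-IP.

1. Substitute only the third residue of the four-residue NLS core, which matters least to importin. Make an alanine version and, if a nuclear paralog associates poorly with VAL1, a version carrying its third residue.
2. Leave off any extra NLS, and image both to confirm that they are nuclear.
3. Run the co-IP beside wild type, deletion, rescued deletion and GFP alone, with matched inputs.

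Normal co-IP leaves the binding role open. If a well-expressed nuclear mutant loses VAL1, test purified proteins with and without importins. The same pattern without importins supports a binding role, a need for them supports bridging, and no wild-type binding either way settles nothing. Do that assay before claiming a second function.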